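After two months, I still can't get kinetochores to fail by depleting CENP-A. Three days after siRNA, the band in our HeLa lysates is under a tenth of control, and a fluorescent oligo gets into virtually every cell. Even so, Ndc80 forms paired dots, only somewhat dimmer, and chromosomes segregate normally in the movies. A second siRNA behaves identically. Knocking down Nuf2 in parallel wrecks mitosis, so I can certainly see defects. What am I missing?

Your knockdown is probably working, but a tenth of normal CENP-A is enough to build a kinetochore. Centromeres carry a large excess, and the protein is so stable that it mainly disappears by halving at each division. Three days leaves about what you see, whereas failure can require around 1%. CENP-B also helps retain CENP-C as CENP-A falls.

Your options depend on the goal:

1. If you just need kinetochores to fail upstream of Ndc80, deplete CENP-C and CENP-T together for 48 to 72 hours.
2. To test CENP-A with your current reagents, retransfect every three days, keep the cells dividing, and film on days 5, 7 and 9. Add a CENP-B co-depletion arm, which should fail sooner. Escaping cells may eventually take over.
3. If siRNA plateaus, request an inducible knockout or auxin degron line. Allow a week or more for the knockout. Even with a degron, follow several divisions, because already assembled centromeres can support the first mitosis.

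I'd start with the longer time course, staining for CENP-A, CENP-C and Ndc80, with ACA to locate centromeres. Quantify individual cells, since the blot averages away the most depleted ones. Residual centromeric CENP-A on a spare day 3 coverslip would support this explanation straight away.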